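How much of what we detect did our own procedure make?

In synthesis, hot thiolate is used to uncap two methylated sulfurs on linked aromatic rings. It can also eject one sulfur and join the rings through the other, possibly driven by aromatic stabilisation. The unexpected product has the expected NMR symmetry and is easily misnamed.

In PCR, amplifying long and short versions of a transcript together lets their strands pair with the wrong partners. The resulting looped hybrids can travel slowly through a gel, where they look like further versions made by the cell.

The chemistry differs, but each procedure generates something new that has a plausible, mistaken explanation.

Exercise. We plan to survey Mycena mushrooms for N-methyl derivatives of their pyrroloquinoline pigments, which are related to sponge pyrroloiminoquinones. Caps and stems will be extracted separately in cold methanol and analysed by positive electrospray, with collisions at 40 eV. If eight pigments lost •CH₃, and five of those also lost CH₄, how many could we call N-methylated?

Solution. The pigments are energised before detection, so bonds may form as well as break. Collision takes the place of heating or thermal cycling, and the fragment is the product awaiting a name. Sponge pyrroloiminoquinones with no methyl group can give both losses, apparently through core rearrangement. Their fungal relatives might too, inflating the count. Counting atoms unmasks the sulfur product, but a lost CH₃ weighs the same whatever its origin.

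None can yet be called N-methylated, because neither loss, alone or paired, establishes that. First fragment a pure, methyl-free pigment of the same class. Either loss would show that the problem extends to these compounds. Then compare each candidate with its unmethylated parent, requiring 14.0157 Da more in both precursor and core fragments, or match an N-methyl reference spectrum. Count only those candidates, and keep them putative until a standard or NMR places the methyl on nitrogen.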